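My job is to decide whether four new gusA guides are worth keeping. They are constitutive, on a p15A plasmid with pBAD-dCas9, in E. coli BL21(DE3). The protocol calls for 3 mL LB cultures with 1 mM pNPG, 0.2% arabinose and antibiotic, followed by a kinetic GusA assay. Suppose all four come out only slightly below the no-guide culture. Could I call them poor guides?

My only yardstick would be a culture that has itself been dosed with something metabolically active. If that drags it down, I lose whatever part of the effect the two arms have in common. Conditional knockdowns in malaria parasites can go wrong like this: the supposedly normal arm already transports poorly, possibly from incomplete expression, so depleting the transport protein seems harmless.

Here the shared burden is arabinose. At 0.2% it keeps GusA low in spite of the glucuronide, probably through catabolite repression. A small gap could simply mean that there was little activity left to silence, and I might throw away excellent guides.

I'll make arabinose-free growth the standard condition, since this construct leaks enough dCas9 for about 100-fold knockdown. That means a 1:50 dilution into selective LB with 1 mM pNPG, three hours at 37°C, then washing and permeabilizing. I'll also grow the no-guide strain without pNPG, and judge the guides only once the two controls differ roughly 100-fold.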